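It is easy to read a well-fitting air pollution model as proof that garbage burning produces as much carbon as it says. Yet leaving a minor source, gas combustion, off its list can raise the garbage share substantially with little change in fit. The remaining sources probably have to account for gas's marker compounds.

Rodent satiety scores have a related weakness. Dividing the wait after a meal by the meal's size presumes an empty gut and no baseline wait, so a snack gets credit for delay that it didn't cause. In both analyses, what was assumed without testing changes what is reported as measured.

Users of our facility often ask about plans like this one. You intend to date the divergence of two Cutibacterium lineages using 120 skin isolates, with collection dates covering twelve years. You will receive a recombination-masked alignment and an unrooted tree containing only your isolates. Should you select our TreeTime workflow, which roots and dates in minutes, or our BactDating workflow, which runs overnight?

The workflows differ in whether an unknown is decided before the main fit, leaving other estimates to carry any error. TreeTime chooses the root by root-to-tip regression. That root is your source list or empty gut, and the branch durations are your garbage share or satiety score. If it is misplaced, durations will clash with substitution counts, even though the regression may look excellent. The other two cases have known directions of bias, but your divergence could come out either early or late.

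We recommend BactDating, because it estimates the root together with the dates. For clock-like data of roughly this scale, expect regression rooting to fail diagnostics some 20–40% of the time, against about 5% or less for joint estimation. Those figures rest on simulations and don't measure date errors. Supply branch lengths in substitutions, leave updateRoot=TRUE, and request the DiagnoDating checks. If you need TreeTime's output, fix its root to the one from BactDating and repeat the checks, since that workaround hasn't been benchmarked.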